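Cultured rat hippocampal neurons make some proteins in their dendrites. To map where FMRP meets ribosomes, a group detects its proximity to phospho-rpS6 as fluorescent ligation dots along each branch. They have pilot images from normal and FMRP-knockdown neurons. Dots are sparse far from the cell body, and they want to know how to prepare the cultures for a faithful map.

Most people would first add emetine, reasoning that an irreversible stall saves every complex. Consider, however, what produces a dot. Approximately, counts equal B + kRf, where B is background, k is detection efficiency, R is the number of marked ribosomes and f is the fraction with FMRP nearby.

Stalling holds ribosomes on mRNA but does not hold f constant. If association needs ongoing translation, f can fall, even while extra rpS6 phosphorylation raises R.

Subtracting knockdown counts removes B, and dividing by vehicle removes k. Thus (drug − knockdown)/(vehicle − knockdown) estimates the change in Rf, and a faithful preparation gives about one. Blot FMRP and phosphorylated and total rpS6 to check for abundance changes.

Begin with 100 µg/ml cycloheximide for 15 minutes at 37 °C and fix promptly. Also require unchanged phosphorylated over total eIF2α, since an increase signals initiation arrest. Failing either test, ease or omit treatment. Reserve puromycin and hour-long 200 µg/ml cycloheximide for deliberate disruption. These doses come from HeLa cells, so neurons need their own verification.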